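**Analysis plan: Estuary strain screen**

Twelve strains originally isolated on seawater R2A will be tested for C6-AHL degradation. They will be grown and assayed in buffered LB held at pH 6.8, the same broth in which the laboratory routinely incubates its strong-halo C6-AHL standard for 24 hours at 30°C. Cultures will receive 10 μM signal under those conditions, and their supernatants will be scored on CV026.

AHL will be added directly to the cultures. Halo loss without cells occurs when the incubation takes place in seawater R2A or casamino acids medium, but here R2A served only for isolation. The assay broth already supports a strong response after a day, and the cultures are held below pH 7.5, so transferring cells to saline is unnecessary. Each run will include the usual incubated cell-free standard and a final pH reading. With those in order, strains that eliminate the halo will be scored as candidate degraders and advanced to confirmation.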